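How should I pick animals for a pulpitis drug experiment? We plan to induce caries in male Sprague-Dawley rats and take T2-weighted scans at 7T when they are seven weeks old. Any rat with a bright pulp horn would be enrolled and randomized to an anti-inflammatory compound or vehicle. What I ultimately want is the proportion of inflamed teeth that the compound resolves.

You would enroll uninflamed teeth and could later count them as cures. At this age, sound horns are almost always bright, so a bright horn alone neither confirms nor rules out pulpitis.

Stage the lesions by micro-CT, then look for deep, unexposed ones whose brightness spreads well beyond that of identically scanned, same-age sound molars. This visual selection is workable, although its accuracy is unproven. Never count later darkening around an exposure as resolution, because that zone is densely inflamed. Enroll on depth and spread, and compare the treatment arms by histology.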